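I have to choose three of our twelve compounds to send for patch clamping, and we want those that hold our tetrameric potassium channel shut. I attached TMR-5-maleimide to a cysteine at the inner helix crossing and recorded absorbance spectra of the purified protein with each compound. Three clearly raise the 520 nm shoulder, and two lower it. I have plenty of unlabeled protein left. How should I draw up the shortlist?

Picking the biggest shoulders could send you three openers. Short-tethered rhodamines may be too constrained to stack in a shut gate, then form more 520 nm dimers once it loosens. The shoulder is only an empirical state marker.

Rank by homo-FRET, the transfer between neighboring dyes that lowers anisotropy. For each compound, measure anisotropy at 0.05 and 0.5 dye per subunit, and subtract the second value from the first. The largest gaps indicate the closest sites. Trust a gap only if sparse anisotropy and both samples' lifetimes are unchanged, and include known open and shut references.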